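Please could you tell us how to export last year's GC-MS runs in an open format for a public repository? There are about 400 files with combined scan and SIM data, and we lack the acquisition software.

I would convert them to mzML with ProteoWizard's msconvert, which is free, needs no acquisition software and can hold both scan and SIM data. Whether it reads your files depends on the instrument, so look inside one run first:

- For Thermo .raw files, or Agilent .D folders containing MassHunter data in an AcqData subfolder, use the Windows version of msconvert, which includes the vendor readers.
- For older Agilent ChemStation folders, use the free OpenChrom. The scan is usually in DATA.MS and the SIM in DATASIM.MS, so make sure both are exported, as two matching files if necessary.
- For Shimadzu .qgd and other formats, try OpenChrom with the appropriate vendor converter.

Work on a copy, and start with one run from each acquisition method. In MSConvertGUI, choose mzML, 64-bit precision and zlib compression, and tick "SIM as spectra". Add vendor peak picking only if you have profile data that you want centroided, and leave intensity thresholds off.

The main risk is that the SIM data get dropped or mixed with the scans without warning. Open the test exports in MZmine and check that you have full spectra across the run and the expected ions in every SIM window. A sawtooth total ion trace usually just means that the two are interleaved. Compare a few retention times and peak area ratios with an old report, then batch the rest and check the file count.

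If neither program works, ask the manufacturer or a lab with the same instrument to batch export ANDI/AIA netCDF, with scan and SIM separate. That format is also widely accepted for GC-MS.

MetaboLights or Metabolomics Workbench suits biological studies, while Zenodo takes anything. Include the zipped originals, a sample sheet identifying blanks and calibrators, the GC method and a list of SIM ions and windows, since conversion loses many method details. Before uploading, check filenames and headers for personal identifiers.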